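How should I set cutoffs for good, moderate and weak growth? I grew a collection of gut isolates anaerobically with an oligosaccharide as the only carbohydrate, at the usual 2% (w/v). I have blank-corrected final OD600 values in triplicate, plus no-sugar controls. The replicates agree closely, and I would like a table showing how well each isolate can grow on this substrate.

Best answer: Hold off on cutoffs until you have tried less sugar. Final biomass can peak and then drop as oligosaccharide concentration rises, so 2% may miss nearly half of an isolate's best yield. Close replicates cannot reveal this, because they all received the same dose.

Grow a known utilizer and several isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with the same inoculum and medium strength throughout. Include lactose and no-sugar controls. Follow biological triplicates for about 72 hours, since growth can resume after a first plateau.

Plot corrected final OD against concentration and rescreen near the peak, keeping a second concentration because isolates may differ. Anything headed for your weak or moderate column needs its own series. Calculate its shortfall as 1 − (screening OD / peak OD), and confirm the peak independently. Your table should give both ODs, their concentrations and any change of grade.

Evidence for the decline is narrow and its cause is unknown, so let your own curves decide, and never simply double the old readings.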